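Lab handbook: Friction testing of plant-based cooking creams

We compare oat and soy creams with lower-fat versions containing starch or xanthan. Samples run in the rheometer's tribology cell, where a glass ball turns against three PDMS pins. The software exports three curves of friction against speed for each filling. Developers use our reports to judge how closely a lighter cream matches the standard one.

Report each sweep separately, including the first. Shear and warmth alter creams at different rates, so consecutive curves describe different states of the sample.

1. Standardize the history. Run three rising logarithmic sweeps at 37 °C and 1 N, resting five minutes before each, so that matching sweep numbers reflect matching treatment.

2. Replicate with fresh fillings. Use independently made batches for claims about a recipe, because refills from one carton miss production variation. Assign one pin set per batch and clean it between fillings.

3. Average matching sweeps only. For sweep k at speed v, calculate mean μ_k(v) = Σ_j μ_jk(v)/N over the N fillings, together with the standard deviation.

4. Draw one panel per sweep, with every cream plotted against log speed. The first shows nearly intact product. Thickened light creams may subsequently lose proportionally more friction than rich ones, so deleting this panel as running-in can almost erase their difference. Pooling the panels weakens it too.

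5. Compare creams within panels, retaining the slowest speeds. Differences may be largest at the boundary friction peak and small near the minimum, while high-speed friction tends to follow viscosity. Find these regions on your own curves.

6. Calculate (μ₁ − μ₃)/μ₁ at the peak for every filling. Comparing this fraction between creams shows which changes most with working.

7. Check the pins. If high initial friction returns with every refill, permanent wear cannot explain the drop. Drops that depend on the recipe also suggest sample change, although running-in may contribute. A drop seen only with new pins suggests conditioning.

8. Simplify only with evidence. Omit sweep 1 if it reflects conditioning alone, and pool only if sweeps agree within replicate scatter for every cream.

9. Correlate any sensory scores with friction at each speed, sweep by sweep. Validate promising relationships on new creams, because searching many correlations produces chance matches. No sweep is known to represent the mouth best.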